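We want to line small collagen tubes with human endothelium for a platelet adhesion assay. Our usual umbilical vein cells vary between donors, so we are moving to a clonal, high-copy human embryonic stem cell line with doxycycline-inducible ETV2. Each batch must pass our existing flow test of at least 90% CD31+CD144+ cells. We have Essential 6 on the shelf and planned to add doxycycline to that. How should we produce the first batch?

Use plain DMEM/F12 for the induction. The base medium strongly affects how pure an ETV2-induced culture becomes, and Essential 6 contains insulin, which can lower purity by itself. Leave out ITS, N-2 and standard B-27 for the same reason.

Plate single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000–300,000 cells/cm². The next day, move the nearly confluent layer into DMEM/F12 with only 1 µg/mL doxycycline for three days. You will lose cells, which is why you start crowded.

Run your flow test on day 3, when more than nine in ten cells should qualify. Then rebuild numbers on collagen IV at about 30,000 cells/cm², in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is fine by then.

This advice rests on few lines, and results differ between labs. Before committing any tubes, induce a well in each medium and compare purity and yield. Also confirm acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α.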